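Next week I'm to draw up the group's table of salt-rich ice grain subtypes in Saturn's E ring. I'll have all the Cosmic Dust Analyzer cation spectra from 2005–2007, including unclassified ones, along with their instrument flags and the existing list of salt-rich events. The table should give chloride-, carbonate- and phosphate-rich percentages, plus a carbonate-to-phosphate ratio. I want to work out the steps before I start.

The denominator will matter most. Recognized phosphate-rich grains from these years sit mainly in impact-triggered recordings, though the salt-rich class is mostly ion-triggered. Using the entire class makes their share nearly three times smaller, so my table needs two columns.

1. I'll label every spectrum by trigger mode. I'll calibrate on 23 and 63 u where possible, and without 23 u for Na⁺-triggered traces, which omit that line.
2. I'll assign subtypes, calling a spectrum phosphate-rich when it has 125, 165 and 187 u (±1 u), together with 63 u and, if recorded, 23 u. Then I'll count each subtype in each mode.
3. I'll find f, the impact-triggered fraction of the class. If all k phosphate-rich spectra are impact-triggered, the probability of coincidence is f^k. If only most are, I'll take the binomial tail. One or two spectra won't decide anything, and similar shares in both modes would justify the ordinary count.
4. I'll fill one column with whole-class shares. The other will use the N impact-triggered salt-rich spectra, giving the phosphate fraction p with standard error √[p(1−p)/N]. For that column's ratio, I must recount carbonate as well as phosphate within those N.
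5. Since the restricted column isn't established as the more accurate one, I'll crop the impact-triggered traces just past Na⁺ and reclassify them with their labels hidden. If the subtypes survive equally, I'll lead with the whole class. If phosphate-rich spectra are the main losses, I'll try leading with the restricted column.
6. In that second case, I'll look for phosphate peaks among ion-triggered spectra outside the salt-rich list. Roughly pN(1−f)/f finds would back the restriction, while none would send me back to the whole class.

If time runs out before the cropping, I'll present the two shares as a range. Either way, both columns go into the table, and the accompanying text will claim only what is true in both.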